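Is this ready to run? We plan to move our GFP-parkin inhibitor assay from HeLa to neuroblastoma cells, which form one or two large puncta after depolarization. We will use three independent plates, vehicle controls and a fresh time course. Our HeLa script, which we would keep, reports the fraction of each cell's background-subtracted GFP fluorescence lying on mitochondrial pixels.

Best answer: A score borrowed for cells that pool their signal can mislead, because a group counts as one however much it holds. Biofilm colony counts have this trouble: an enzyme that splits bacterial clumps probably raises the count without adding any bacteria. With parkin, an inhibitor can shrink and dim a large punctum while the tally stays at one.

That error requires objects to be counted, though, and your script counts none. It adds up fluorescence. Parkin that stays in the cytoplasm lowers the mitochondrial fraction whether the mitochondria lie in one heap or forty pieces. Keep the script and run the plates as planned.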